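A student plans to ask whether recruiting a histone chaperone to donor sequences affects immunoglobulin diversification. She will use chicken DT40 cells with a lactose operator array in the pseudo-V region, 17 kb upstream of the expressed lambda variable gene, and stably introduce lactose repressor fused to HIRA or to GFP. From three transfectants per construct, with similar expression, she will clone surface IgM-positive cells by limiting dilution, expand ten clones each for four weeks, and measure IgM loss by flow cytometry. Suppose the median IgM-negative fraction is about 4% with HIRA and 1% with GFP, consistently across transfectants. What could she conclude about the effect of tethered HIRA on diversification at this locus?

Let's follow an event from the DNA to the flow plot. AID damages the variable gene, and the lesion is repaired faithfully, converted using a pseudo-V donor, or turned into an untemplated mutation. Faithful repair is invisible, and so are most sequence changes, because the receptor still works. The remainder give IgM-negative cells, which must survive, divide and avoid being repaired by another conversion before we count them. At 1–4%, we're far from saturation, so the fraction should roughly track the rate of inactivating events. Growth alone is a poor explanation, since we'd need about four times as many generations, or a marked HIRA-specific advantage for negative cells.

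Could the operator array distort the baseline? It might shift it relative to unmodified DT40, but both groups carry the same array, bound by the same repressor at similar expression. Any effect of the insertion or of repressor binding is shared. Agreement across three transfectants also argues against an integration-site accident.

The more interesting branch is the choice of repair route. Untemplated changes are more likely to destroy the receptor than conversions, so could HIRA merely redirect the same number of events? If untemplated changes start at roughly a tenth of events and are ten times as likely to inactivate, we'd need them to reach about three quarters to get a fourfold rise. That would be a near collapse of conversion, which is possible, but is the less likely result of recruiting a chaperone associated with active chromatin to the donors.

She can conclude that HIRA-LacI raises IgM-loss variants about fourfold over the matched control, which is good evidence that it accelerates diversification at this locus. The fourfold figure applies to the inactivating events she counted. Sequencing would establish whether conversion is responsible and how much total diversification rose, while releasing the repressor with IPTG would confirm dependence on tethering.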